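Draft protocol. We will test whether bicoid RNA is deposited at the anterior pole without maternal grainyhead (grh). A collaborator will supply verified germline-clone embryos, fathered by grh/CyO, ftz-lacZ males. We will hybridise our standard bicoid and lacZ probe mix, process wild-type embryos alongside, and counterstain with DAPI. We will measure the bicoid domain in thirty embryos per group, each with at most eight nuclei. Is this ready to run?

Comments. A failed probe is the obvious concern, but the wild-type embryos would expose it.

The cross includes a stock marker, and standard tools can have hidden dependencies that are misread as results. Without maternal grh, ftz-lacZ may go undetected, possibly because Grh supports ftz expression, so balancer embryos can pass for zygotic nulls. That matters only if the answer depends on zygotic genotype. At eight nuclei or fewer, the bicoid RNA is maternal and the paternal grh copy is not yet contributing. Both classes answer your question equally well, so proceed.

1. Hybridise both groups under identical conditions.
2. Select embryos by nuclear count, as planned.
3. Compare the bicoid domains, pooling the clone-derived embryos.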